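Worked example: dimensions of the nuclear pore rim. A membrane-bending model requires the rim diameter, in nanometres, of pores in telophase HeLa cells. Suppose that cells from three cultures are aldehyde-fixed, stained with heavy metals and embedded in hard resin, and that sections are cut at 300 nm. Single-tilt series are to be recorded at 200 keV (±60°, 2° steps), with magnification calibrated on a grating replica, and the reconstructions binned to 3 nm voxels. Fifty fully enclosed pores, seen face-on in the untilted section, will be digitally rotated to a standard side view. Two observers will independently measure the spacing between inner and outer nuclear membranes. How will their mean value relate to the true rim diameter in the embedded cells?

Your measurement is the distance between two stained layers in the section as it exists during imaging. For a pore seen face-on, the envelope lies in the section plane, so that distance runs along the beam. Rotating the reconstruction changes the view, but the measurement still comes from the section's thickness direction.

That matters because resin sections lose mass and collapse under the beam, mostly in thickness and largely early in exposure. Thinning of roughly 20 to 40% is common, even with hard resin, while in-plane changes are much smaller. The grating replica calibrates only lateral magnification. Even if nothing about the rim were unusually narrow, a true 40 nm spacing could read as roughly 24 to 32 nm. All fifty pores share the orientation, and both observers would agree on the compressed value.

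The missing wedge from ±60° tilting also blurs this direction and makes membranes lying in the section plane hard to locate. It adds uncertainty, but mainly broadens each membrane without proportionally separating their centres, so you cannot count on it to cancel the collapse. The 3 nm voxels are a smaller concern.

Expect the mean to underestimate the rim diameter in the embedded cells, probably by roughly a quarter to a third. Before using it in the model, rescale the depth axis by the ratio of original to reconstructed section thickness, preferably verifying the nominal 300 nm. Alternatively, measure pores seen edge-on, whose membrane spacing lies in the section plane, and correct for the smaller lateral shrinkage and any knife compression.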